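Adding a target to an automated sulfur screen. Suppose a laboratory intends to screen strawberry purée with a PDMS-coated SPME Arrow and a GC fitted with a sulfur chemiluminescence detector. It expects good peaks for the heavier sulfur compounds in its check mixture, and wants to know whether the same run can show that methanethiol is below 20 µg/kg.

Good peaks for other compounds do not establish methanethiol recovery. Steel-cored HiSorb probes can miss this thiol at hundreds of µg/kg in spiked mango purée, although the PDMS version suits many other sulfur compounds. An Arrow also has a steel support, but steel is only a possible cause, and results vary among laboratories. Treat the resemblance as grounds for a check.

Prepare strawberry purée unspiked and with methanethiol at 10 and 100 µg/kg. Leave out the check mixture, so that any new polysulfides are recognizable. Sample each level in triplicate for 150 minutes at 40 °C with the Arrow. In matching vials, suspend one thin-film SPME device and one glass-jacketed PDMS stir bar, then thermally desorb them together. In mango, these two reach about 5 µg/kg.

When neither approach finds the spikes, investigate the standard, matrix, film coating, trap and desorption conditions. Retain the Arrow if it recovers both levels without extra polysulfides. Otherwise, move to the film and bar, confirming their recovery before certifying any lot.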